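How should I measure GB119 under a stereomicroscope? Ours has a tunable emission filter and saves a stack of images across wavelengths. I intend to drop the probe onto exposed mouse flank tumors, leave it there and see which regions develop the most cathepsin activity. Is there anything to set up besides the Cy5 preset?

The usual first move is to use that preset and subtract a baseline, but this pools activated probe with the intact probe left in the drop. On a Maestro, GB119 activated on flank tumor has a different spectrum from intact probe, which offers a way to separate them.

Collect stacks of untreated tissue and the stage. Get an intact reference from a tube of probe and from skin immediately after application, then an activated reference from tumor at about 30 minutes. Subtract autofluorescence from both, unmix all four components and map only the activated one. Include normal tissue and a separate tumor site receiving probe with a 100-fold excess of GB111-NH2. Both should read lower than uninhibited tumor.

Is this certain to work? No. The shift has just one unquantified example behind it, it may not carry over to your microscope, and the extra component hasn't been shown to beat a single spectrum.

So process those sites with and without the intact component. Keep it if it matters, and otherwise use one spectrum, baseline subtraction and the inhibitor control.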